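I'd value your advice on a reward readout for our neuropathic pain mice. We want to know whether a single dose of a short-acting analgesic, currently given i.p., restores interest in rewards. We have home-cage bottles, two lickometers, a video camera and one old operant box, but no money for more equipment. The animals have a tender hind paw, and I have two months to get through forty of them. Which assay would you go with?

I'd use a 30 minute sucrose licking test on your lickometers. It fits within the drug's window and asks little of the sore paw, whereas overnight preference would dilute a brief effect and one operant box would struggle to train forty mice.

Run two cohorts of twenty, including shams, for three to four weeks each. With one spout per chamber, a cohort takes about six hours a day including changeovers. Test early in the dark phase as far as possible, keeping each mouse's time slot fixed and balancing groups across slots and chambers. Introduce sucrose in the home cage, then give about five daily sessions until licking is stable, with saline injections before the last three. Start with 4% sucrose, adjusting it so shams lick reliably but below their maximum, and avoid water deprivation, which makes thirst the motive. Use a low spout and a comfortable floor, checking that any padding doesn't break a contact lickometer's circuit.

Confirm that injured mice lick less than shams before dosing, because this deficit is inconsistent and can take several weeks to appear. Then give each mouse drug and vehicle in counterbalanced order, three days apart, timing the session to the peak effect on von Frey thresholds, measured on a separate day.

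Make total licks your primary outcome. Bout size, using a one second pause to separate bouts, reflects palatability, while bout number says more about motivation. Film the sessions and check the interval between licks within bouts, since slowing suggests sedation or motor impairment. A real rescue should be larger in injured mice than in shams, which matters because opioids and some other analgesics increase sweet intake directly.

If licking is too sparse or shows no deficit, try a three minute female urine sniffing test for males, or social approach for either sex, both needing only your camera. Save the operant box for a progressive ratio follow-up in a small subset.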